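How much does a viability test really tell me? I've been reading about mouse melanoma cells that turn black when crowded and then form smaller or fewer tumours, although nearly all are alive at injection. They have probably shifted toward a more mature, slower-growing state. What I take from this is that earlier conditions can leave a mark which a simple test of life misses.

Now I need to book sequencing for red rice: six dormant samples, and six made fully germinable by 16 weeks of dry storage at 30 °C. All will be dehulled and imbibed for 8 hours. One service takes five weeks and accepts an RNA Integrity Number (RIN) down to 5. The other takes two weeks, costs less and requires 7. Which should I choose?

My storage period lines up with the crowded dish, germination with the viability count, and RNA quality with the ability to form tumours. That makes me doubt that the groups will match, though the size of the gap has to come from knowledge of red rice. Dormant seeds give RIN 8–9, whereas seeds afterripened this way give about 6–7, even after early imbibition. Warm storage probably damages RNA, and the turn toward germination may clear stored transcripts too. The faster service could reject my entire treated group.

A cell culturist can discard a black culture and thaw another vial. I can't, because the history is my treatment.

I'll book the five-week service, with the same library method for all twelve samples, and confirm the gap in a side-by-side pilot. Since RIN will track dormancy, I won't simply regress it out. I'll add seeds from both groups incubated for 8 days at 10 °C, giving a second low-RIN set. If only one afterripened set diverges strongly in expression, that will argue against degradation as the driver.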